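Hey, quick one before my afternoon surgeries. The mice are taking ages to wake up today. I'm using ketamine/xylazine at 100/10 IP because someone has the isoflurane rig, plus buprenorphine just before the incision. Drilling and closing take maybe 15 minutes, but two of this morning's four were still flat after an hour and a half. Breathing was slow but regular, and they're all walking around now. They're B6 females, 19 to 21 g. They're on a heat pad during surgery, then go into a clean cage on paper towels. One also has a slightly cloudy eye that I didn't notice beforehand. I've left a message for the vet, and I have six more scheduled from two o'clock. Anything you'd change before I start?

Yes, keep them warm until they're walking. Cooling in the unheated cage is the likeliest fixable cause, on top of an anesthetic that can normally leave mice down for one to two hours. Prewarm the recovery cage with half of it on a pad, provide heat from injection onward, and aim for a rectal temperature of 36.5 to 37.5°C. Give about 0.4 mL of warm saline subcutaneously if your protocol allows.

Buprenorphine also deepens sedation and respiratory depression with ketamine/xylazine, so suspect that if a slow mouse is already warm. Try the vet again before two about atipamezole, usually 0.5 to 1 mg/kg SC or IP, given after closure and ideally at least 30 minutes after induction. It also reverses xylazine's analgesia, so keep pain relief on board. Ask too about using meloxicam and a local block up front, with buprenorphine as they wake. Meanwhile, recheck your dilution and stock concentration, since xylazine comes at both 20 and 100 mg/mL. A 20 g mouse should get 2 mg ketamine and 0.2 mg xylazine. Don't top up with xylazine.

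The cloudy eye is probably corneal drying or the temporary lens clouding seen with this anesthetic. Put ophthalmic ointment in both eyes as soon as they're down and again in recovery. Lubricate that eye now, and have the vet see it today if there's squinting, redness or discharge, or tomorrow if it's still cloudy.

Since all four recovered, it's reasonable to go ahead, but do the first two and see how they're recovering before injecting more. Check breathing, color and temperature every 5 to 10 minutes. Gasping, blue or gray feet, or a falling breathing rate needs oxygen, reversal and the emergency vet immediately. If warm mice are still flat at 90 minutes, or you can't stay until the last one walks, postpone the rest. Borrowing isoflurane would speed recovery most, provided you balance anesthetics across groups.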